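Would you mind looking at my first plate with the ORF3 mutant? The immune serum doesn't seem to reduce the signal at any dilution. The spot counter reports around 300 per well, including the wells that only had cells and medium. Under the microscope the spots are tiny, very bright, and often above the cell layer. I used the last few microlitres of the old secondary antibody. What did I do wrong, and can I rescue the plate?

Those spots are almost certainly secondary antibody aggregates from the bottom of the old tube. They appear without virus and sit above the cells, so the counts say nothing yet about your serum.

- Try rescuing the plate with three to five gentle, five-minute washes in PBS with 0.05% Tween 20.
- Reimage at the cell layer, excluding tiny objects until the cell-only wells read near zero. Apply those settings throughout and treat the results as provisional.
- Next time, spin fresh secondary at 12,000 g or more for 10 minutes, pipette from the top, and include a secondary-only control.

Check the virus-only wells for real cytoplasmic staining before repeating. If there is little, cell lysate may be the better inoculum. If real foci persist despite immune serum, ORF3-null virus from PLC/PRF/5 supernatant can still have an envelope that blocks antibody, so strip it (1% sodium deoxycholate, 2 hours, 37°C), ultrafilter and retitrate.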